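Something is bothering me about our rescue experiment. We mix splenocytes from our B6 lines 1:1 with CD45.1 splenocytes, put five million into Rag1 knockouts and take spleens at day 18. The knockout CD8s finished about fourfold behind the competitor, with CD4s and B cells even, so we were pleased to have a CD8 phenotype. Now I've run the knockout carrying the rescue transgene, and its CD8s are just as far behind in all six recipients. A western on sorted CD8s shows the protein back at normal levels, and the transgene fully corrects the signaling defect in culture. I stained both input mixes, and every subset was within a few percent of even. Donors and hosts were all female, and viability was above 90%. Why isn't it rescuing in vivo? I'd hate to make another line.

The rescue may be working fine, with the CD8 gap caused by something other than your gene. You haven't mentioned competing wild-type cells from your own colony against CD45.1, and I would do that before making another line.

1. The likeliest cause is congenic bias. In CD45.2 Rag hosts, CD45.1 CD8s can finish severalfold ahead of wild-type CD45.2 CD8s while CD4s and B cells stay even, so those lineages can't control for it. The cause is unsettled, but may be mild alloreactivity or other strain variants. Compete wild-type littermates, knockouts and rescues against the same CD45.1 preparation, with four or five hosts each and ideally several donors. Normalize to input, then to that run's littermate group, since the bias varies. If all three trail equally, there is no detectable defect here to rescue. Confirm any remaining difference by swapping markers or transferring each CD45.2 genotype into separate hosts.

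2. A passenger variant could be linked to the knockout, especially if it came from 129 ES cells. Suspect this if both mutant lines lag further than the littermates do. Check with a SNP panel, then backcross or test an independent CRISPR knockout in primary CD8s.

3. The transgene could have the wrong timing or fade after transfer, although your western and signaling results make this less likely. Check the protein in day 18 cells, and use retroviral rescue if it has fallen.

Add CD44 and CD62L to the input stain if they weren't included. Equal CD8 numbers can hide different proportions of memory-like cells, which expand differently in Rag hosts. If they differ, transfer sorted naive cells.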